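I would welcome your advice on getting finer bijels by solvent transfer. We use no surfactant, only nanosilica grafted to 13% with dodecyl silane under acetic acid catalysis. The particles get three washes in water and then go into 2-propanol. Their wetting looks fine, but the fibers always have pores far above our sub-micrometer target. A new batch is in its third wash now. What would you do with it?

Pore size in these bijels depends strongly on the particles' last aqueous pH, which affects their charge even in alcohol. Three washes leave yours near pH 3.

Before transferring this batch, add 0.1 M NaOH to a measured pH of 7–8, aiming for 8 at your coverage without overshooting. Then exchange twice into 2-propanol and cast normally.

Expect roughly tenfold finer domains, although contact angles will hardly move and adsorption barriers would suggest coarsening. The mechanism is uncertain, so cast an unadjusted portion too and compare pores from center to edge.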